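An acceptance rule modelled on typical specimens makes most of its mistakes among the atypical ones.

When single mammary cells are grown in gel, counting visible organoids misses progenitors whose clones stay small. A population that makes smaller clones then seems to have fewer progenitors, although replating its apparently empty wells reveals productive cells.

In food plants, Listeria innocua strains are tracked by cutting their DNA with two enzymes. Some clones resist one enzyme, possibly through methylation. Insisting on both patterns erases those strains, including long-term residents. In each case, a whole class vanishes from the count.

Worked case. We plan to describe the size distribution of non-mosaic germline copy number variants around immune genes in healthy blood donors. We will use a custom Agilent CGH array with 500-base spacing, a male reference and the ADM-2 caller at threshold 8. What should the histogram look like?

Entry to this histogram depends on a score that itself depends on size, so the smallest class is liable to be depleted. Variants of 1–2 kb resemble the invisible clones and the discarded strains. With few probes, they often score only slightly above 6. Perhaps half the true calls will be lost, and the histogram will lean toward long events.

There is also a difference: long, shallow artifacts can exceed 8, so admitting the rejects does only half the job. Call at 6 with a two-probe minimum, then filter by amplitude. At least a third of the probes, and two in any three-probe call, should reach log2 ratios of +0.5 or −0.8, close to a full single-copy change. Inspect all profiles, including uncalled regions, before plotting sizes.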